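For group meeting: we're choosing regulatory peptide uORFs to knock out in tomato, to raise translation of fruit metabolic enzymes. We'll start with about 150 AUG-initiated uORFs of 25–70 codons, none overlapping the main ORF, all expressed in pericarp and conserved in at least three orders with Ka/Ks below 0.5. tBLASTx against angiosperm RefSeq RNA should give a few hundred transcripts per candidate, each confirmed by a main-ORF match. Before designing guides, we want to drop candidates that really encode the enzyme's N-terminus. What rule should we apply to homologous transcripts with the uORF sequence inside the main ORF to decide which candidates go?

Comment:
We could drop a candidate whenever any homologue carries its sequence inside the main ORF, but we should think about what a few hundred transcripts will contain. Many plant RefSeq records are predicted models, and a missed stop, a wrong splice junction or an unusual isoform can join a real uORF to the downstream frame. If that happened in just one percent of records, a candidate with 300 hits would show at least one fusion about 95 percent of the time. We would lose most of our list, particularly the widely conserved candidates.

A true N-terminus should look quite different, being fused in a large share of homologues and separate mainly where the annotation or gene is broken. That argues for using a proportion. Our Ka/Ks filter cannot substitute for it, since an enzyme segment is also under protein-level selection, and the absence of overlap in tomato depends on the very annotation we are questioning.

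Could the proportion itself mislead us? Unrelated proteins could inflate it, but requiring a main-ORF match already removes those. Heavily annotated species could dominate through their many isoforms, which we can avoid by giving each species equal weight. Poorly conserved transit peptides might escape detection in distant plants, but our candidates are already recognisable across at least three orders, and we need only count transcripts where the sequence is found. The remaining risk is a tomato isoform that splices the candidate onto the enzyme, because a guide there could damage the protein whatever other species do.

We will therefore calculate the fused fraction of matching transcripts within each species, average across species, and drop candidates at about 30 percent or above. The exact cutoff is a judgement, set below half because losing a candidate costs less than making a useless tomato line. We are fairly confident it will separate sporadic fusions from real N-termini. For those we take to guide design, we will check existing pericarp reads for an in-frame joining splice.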